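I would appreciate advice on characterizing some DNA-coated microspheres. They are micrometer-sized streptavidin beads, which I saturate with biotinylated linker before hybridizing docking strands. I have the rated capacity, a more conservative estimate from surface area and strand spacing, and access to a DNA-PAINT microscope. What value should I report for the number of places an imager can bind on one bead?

Report a value measured from binding events, because both of your estimates are likely to be far too high. A 1 μm bead made this way may offer only hundreds of sites against a rating of hundreds of thousands. Even a cautious 10,000 overshoots. A bulk assay cannot settle the matter, since it ignores accessibility. Only one product underlies this warning, and other coupling chemistries can perform as expected.

First, arrange to see the whole bead by combining inclined illumination with astigmatic detection. TIRF misses everything above the bottom.

Second, make the expected events per site, n = k_on × c × t, close to one. With an origami on-rate of 10⁶ M⁻¹ s⁻¹, begin with 500 pM imager, 30 minutes and 100 ms exposures. Reduce the concentration if spots collide. Basing it on capacity would give you almost nothing to count.

Third, use autofluorescence to locate beads and DBSCAN to separate their clouds. Reject distorted clouds, and state what proportion of beads cannot be told from background.

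Fourth, join detections in successive frames into single events, separating groups that lie more than the mean lateral uncertainty apart. Total the events, E, per bead. Whole-bead qPAINT dark times are unreliable when imagers bind simultaneously.

Fifth, simulate beads carrying different numbers of sites, each binding at k_on × c and releasing at your imager's off-rate. Assign each real bead the number that predicts its E, which corrects for missed sites and repeat visits. It should be near E/n.

Finally, reanalyze half the recording and try another concentration. Neither should shift the answer. A noncomplementary strand should sharply reduce events.

Present the distribution as origami-equivalent accessible sites, which says nothing about total loading. A slower real on-rate would lower it proportionally without failing any check, so carry the same rate into later calculations. Densities above about 2,000 sites per μm² are untested.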